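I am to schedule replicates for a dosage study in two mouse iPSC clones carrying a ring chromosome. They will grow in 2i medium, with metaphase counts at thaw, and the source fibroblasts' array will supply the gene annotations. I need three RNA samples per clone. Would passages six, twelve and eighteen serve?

Calling these replicates assumes that a circular chromosome stays the same through many divisions. Circles are awkward to inherit, probably because sister copies can become joined and tear as they separate. Human iPSC rings can lose large segments while every spread still shows a ring, so donor arrays plus banding cannot establish dosage. I don't know that mouse cells do this, but it needs checking.

If they do, my three harvests could have three genotypes, and I would count real dosage differences as replicate noise.

I'll instead grow three parallel cultures per clone at the earliest practical passage, and measure copy number in each using DNA from the RNA harvest. An array with SNP probes should reveal departures from the fibroblast profile, although heterozygosity will only be informative if the homologues differ. I'll convert log2 ratios L by C = 2 × 2^L, and treat samples as dosage replicates only where their segments agree within noise.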